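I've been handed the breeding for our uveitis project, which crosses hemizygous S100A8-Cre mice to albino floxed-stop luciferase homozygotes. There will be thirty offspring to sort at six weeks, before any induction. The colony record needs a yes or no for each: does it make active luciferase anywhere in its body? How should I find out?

Live imaging is the natural method, and it pools light from intended and unintended tissues. That causes trouble whenever one source has to be picked out from the others. In this very line, skin glow probably explains why an inflamed eye can't reliably be told from its fellow, and why LysM-Cre is preferable for following uveitis.

But I'm not being asked where the light comes from. The skin may well outshine everything else, and if it does, that mouse makes active luciferase. One tissue hiding another can't turn a yes into a no.

Ordinary whole-body imaging of this line will therefore do. I'll inject luciferin, wait ten minutes and image each anaesthetized mouse alongside the usual Cre-negative control, with no shielding or fur correction. Any animal clearly brighter than the control goes down as positive.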